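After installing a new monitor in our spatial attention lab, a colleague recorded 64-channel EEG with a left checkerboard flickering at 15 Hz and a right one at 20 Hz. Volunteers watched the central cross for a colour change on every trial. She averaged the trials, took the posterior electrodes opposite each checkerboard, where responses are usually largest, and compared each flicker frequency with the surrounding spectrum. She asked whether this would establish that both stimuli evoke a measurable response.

Her approach is suitable. Peak electrodes become a risky choice when the question is how responses differ between attending to a stimulus and ignoring it. That difference can lie ipsilateral to the stimulus even when the response peaks contralaterally, which is a reason to test it across the scalp with cluster-based permutations. Here, attention stayed on the central cross throughout. There is no attention contrast to locate, and she only needs to detect the responses themselves, which is easiest where they are strong.

She should keep the right posterior electrodes for 15 Hz and the left posterior electrodes for 20 Hz. After omitting the first 0.5 seconds of flicker, she can detrend and Fourier transform segments with whole cycles of both rates, such as two-second windows. Evoked power is then |mean(F)|², where F contains the complex coefficients from individual trials. A narrow peak at each flicker rate, reliably above nearby bins across volunteers, would show that both checkerboards drive a response. She can finish the check as planned.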